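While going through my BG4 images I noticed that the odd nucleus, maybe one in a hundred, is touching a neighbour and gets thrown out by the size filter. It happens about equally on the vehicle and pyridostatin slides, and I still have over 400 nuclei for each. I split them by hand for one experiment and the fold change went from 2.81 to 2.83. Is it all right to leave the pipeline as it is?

Yes, leave it as it is. You are losing about 1% of nuclei, equally in both conditions, and your manual check moved the fold change by less than 1%. With over 400 nuclei per condition, that won't affect your conclusion.

Keep the same settings across experiments, and mention in the methods that touching nuclei were excluded by the size filter.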